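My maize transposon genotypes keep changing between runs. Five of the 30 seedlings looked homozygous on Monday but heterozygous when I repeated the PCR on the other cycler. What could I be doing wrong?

My best bet is that the cyclers run differently and one reaction is marginal, so an allele dropped out on Monday. In order, I'd consider these causes:

1. Annealing is borderline. Run a 55 to 65 °C gradient on a known heterozygote, with 3 to 5% DMSO for GC-rich targets.
2. Inhibitors or primer competition suppress one band. Dilute the DNA tenfold and amplify each allele separately.
3. Contamination added a band. Use fresh extracts and reagents.
4. A cooler block may let the primers amplify a duplicate gene in true homozygotes, where no intact target competes. Sequence the wild-type band from those five, since wild-type DNA can hide this, and redesign the primers if it's off target.
5. An active transposon is excising somatically, giving faint wild-type bands. Sequencing may reveal footprints.

Start by running fresh extracts of those five on both cyclers from one master mix, with heterozygous, wild-type and water controls. If the heterozygote loses a band on one machine, that's dropout. Keep all five, and progeny-test any that stay ambiguous.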